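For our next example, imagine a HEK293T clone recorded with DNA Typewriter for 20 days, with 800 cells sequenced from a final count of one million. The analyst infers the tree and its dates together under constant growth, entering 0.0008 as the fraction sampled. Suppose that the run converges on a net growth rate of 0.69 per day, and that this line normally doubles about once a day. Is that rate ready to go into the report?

You will remember that fixing the sampling fraction at its counted value can depress constant-rate growth in HEK293T recordings. The sign of trouble is an implied population about ten times smaller than the count. So let's do the arithmetic. Twenty days at 0.69 per day gives exp(13.8), which is almost exactly the million cells counted. The doubling time, ln(2)/0.69, is one day, just as it should be. There is no shortfall here for a free fraction to repair. Keep the fraction fixed, and report 0.69 per day with its credible interval.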